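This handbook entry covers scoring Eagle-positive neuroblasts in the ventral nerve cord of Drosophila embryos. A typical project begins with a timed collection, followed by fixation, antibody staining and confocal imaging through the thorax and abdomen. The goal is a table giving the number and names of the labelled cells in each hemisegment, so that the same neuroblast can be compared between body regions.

1. Select wild-type stage 12 embryos in which delamination is complete. Counts fall later as thoracic NB7-3 and NB6-4 die. Leave out gnathal and terminal segments, which have different arrays.

2. Stain for Eagle, Msh (Drop) and Engrailed, adding Deadpan if possible to distinguish neuroblasts from progeny. Keep Msh when channels are scarce. The thorax has an extra Eagle-positive neuroblast exactly where abdominal NB3-3 sits, so position picks the wrong homologue, and Eagle, Engrailed and Runt cannot reveal the mistake.

3. Set aside NB6-4 and NB7-3, which are posterior and Engrailed-positive. State whether you count abdominal NB6-4, because it is a glioblast.

4. Count the remaining Eagle-positive neuroblasts. Expect three in the thorax and two in the abdomen, since only the thorax has the extra cell.

5. Name the Msh-negative one NB3-3, because the others all express Msh. Ems staining supplies positive confirmation.

6. Name the Msh-positive cell immediately medial to thoracic NB3-3 as NB3-4. Eyeless can settle doubts, as NB3-4 expresses it and NB3-3 does not.

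7. Name the Msh-positive cell anterolateral to NB3-3 as NB2-4, which completes the set.

8. Check for five cells per thoracic hemisegment, or thirty across T1 to T3. Search for a missed or merged cell if you find four, and read a fifth cell's markers before dismissing it.

9. Inspect the same embryo's abdomen as a control. No neuroblast medial to NB3-3 should carry both Eagle and Msh.

10. Adjust expectations for other markers or genotypes. Msh-positive NB2-3 and NB5-7 are also present in the thorax and absent from the abdomen. NB3-4 appears in A1 without Ubx, and in most abdominal segments without both Ubx and abd-A.

11. Record markers beside names, since the name NB3-4 is provisional and varies between maps. The evidence is still thin, so estimate from hand-scored embryos how often you detect all five.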